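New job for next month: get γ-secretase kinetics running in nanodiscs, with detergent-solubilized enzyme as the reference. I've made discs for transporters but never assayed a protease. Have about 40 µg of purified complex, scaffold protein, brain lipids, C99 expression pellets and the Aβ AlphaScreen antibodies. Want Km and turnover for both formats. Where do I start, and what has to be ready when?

Start with the detergent assay. Order beads, Aβ standards, CHAPSO and an inhibitor now. Split your pellets so you can purify C99 immediately before each kinetic run. Frozen C99 can stay active at saturation yet give erratic AlphaScreen signals at low substrate, probably through aggregation.

In week one, purify a small batch and establish linear rates at 37 °C, trying 1 to 5 nM enzyme in 0.25% CHAPSO with 0.1% lipid. Check that low-substrate reactions dilute proportionally, since synthetic standards miss that artifact. In week two, optimize empty discs and pilot 5 µg of enzyme. Test substrate delivery early, because C99 may not enter preformed discs, and its detergent can disrupt them.

In week three, reconstitute 20 µg, reserving the remainder as reference. In week four, titrate both formats side by side from 0.025 to 3 µM fresh C99. For turnover, count active sites by tight-binding inhibitor titration.

If delivery fails, co-reconstitute enzyme and C99 cold, then warm to start. That gives single-turnover rates rather than Km.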